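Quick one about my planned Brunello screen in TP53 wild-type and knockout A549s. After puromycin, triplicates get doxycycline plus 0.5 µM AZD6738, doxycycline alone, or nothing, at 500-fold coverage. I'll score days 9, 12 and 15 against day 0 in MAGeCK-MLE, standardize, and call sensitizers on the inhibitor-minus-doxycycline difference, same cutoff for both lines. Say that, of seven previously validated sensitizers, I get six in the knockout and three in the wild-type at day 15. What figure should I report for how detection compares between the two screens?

I'll trace what a sensitizer has to do to be counted. Assuming doxycycline induces Cas9, its guides must cut, the protein must decay, and the cells must then fall further behind with AZD6738 than without it. Cutting costs more in p53 wild-type cells, but both doxycycline arms pay that cost, so the subtraction removes much of it. What remains is the loss of edited cells, leaving fewer informative reads and a noisier difference. A gene already heavily depleted by doxycycline alone also has little room to fall further. These effects could lose real hits, but they are part of the screen performance being compared.

Next the counts become standardized scores, and I wonder whether MAGeCK-MLE itself could create the gap. It would have to misplace about three of seven genes in just one background. With the same library, design and model, I'd expect another method to move a borderline call, but mostly to see the same underlying depletion. Standardizing does make the cutoff relative to each screen's spread, so I'd look at the raw guide differences and days 9 and 12 to see how narrow the misses are.

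Finally, the scores become a fraction of just seven genes, each worth 14 percentage points. The same genes are tested in both lines, and even if all three wild-type hits are among the knockout's six, an exact paired test gives a two-sided p of 0.25. That limits how far I can generalize, especially since some sensitizers may truly act more strongly without p53.

I'd report day-15 recovery of validated sensitizers as 6/7 (86%) in the knockout versus 3/7 (43%) in the wild-type at the same cutoff. That is twice the recovery, or 43 percentage points more, on this panel. I'd keep the counts alongside it, because it doesn't establish a twofold difference in genome-wide sensitivity.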